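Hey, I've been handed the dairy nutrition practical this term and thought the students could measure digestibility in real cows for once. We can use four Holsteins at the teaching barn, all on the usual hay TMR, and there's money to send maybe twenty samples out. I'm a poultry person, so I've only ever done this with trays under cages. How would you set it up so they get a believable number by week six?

Use fecal grab samples with an internal marker, uNDF240, the fiber left after 240 hours in rumen fluid. It works like acid-insoluble ash in poultry, and the cows need no adaptation because their diet isn't changing.

- In week one, arrange animal use approval and book a forage lab for dry matter, ash, NDF and uNDF240 by wet chemistry. Allow three weeks for results.
- In week two, collect eight grabs of about 200 g per cow over three days, staggered to cover every three hours of the clock, because fecal marker concentration cycles daily. Clean, freshly dropped manure is fine. Freeze as you go.
- Sample the TMR daily at delivery, mixing ten handfuls, and sample refusals too.
- Dry at 55 °C, pool equal dry weights by cow, and grind before splitting.
- Send four fecal composites and three TMR samples, all in duplicate, plus up to four refusal samples to correct for sorting, leaving two spare.

Dry matter digestibility is 100 × (1 − feed marker/fecal marker). Expect roughly 55 to 70%, depending on the grain content. Supervise the TMR sampling yourself, because an error there shifts every cow's result.

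If night visits are impractical, early morning, midday and evening grabs will do for teaching. If the barn feeds once each morning, one grab about 8 hours later on each of the three days should also come close. Fiber digestibility tends to read low in the first four hours after feeding and high at 10 to 12, so don't rely on either window alone. If the lab is too slow, use acid-insoluble ash, which needs only hydrochloric acid and a furnace, but keep soil and bedding out of the samples.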